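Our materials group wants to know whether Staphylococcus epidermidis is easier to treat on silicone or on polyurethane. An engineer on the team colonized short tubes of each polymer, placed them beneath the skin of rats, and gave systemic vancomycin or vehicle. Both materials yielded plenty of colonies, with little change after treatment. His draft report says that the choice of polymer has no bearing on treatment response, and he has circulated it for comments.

Halve the tubes lengthwise before adding bacteria, and repeat the comparison with every half implanted hollow side down on the underlying tissue. Match the dimensions across polymers, plate spare halves to check initial attachment, and confirm before suturing that none has rolled over or covered another.

The concern is that both materials may have provided the same hiding place. A tube beneath the skin carries no blood, and its bore fills with tissue and inflammatory cells. That probably limits antibiotic entry whatever the polymer, so a real difference in response could disappear.

Give each material its own vehicle group. Calculate one mean log10 CFU value per rat, take control minus treated group means, and compare those reductions between polymers.

Support for this preparation is modest and comes from S. aureus in mice. Check it in your rats with a small pilot of whole and halved tubes. The revised report should also state that halved tubes measure the response of biofilm touching tissue, which does not establish that either material could be cleared as a closed device.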